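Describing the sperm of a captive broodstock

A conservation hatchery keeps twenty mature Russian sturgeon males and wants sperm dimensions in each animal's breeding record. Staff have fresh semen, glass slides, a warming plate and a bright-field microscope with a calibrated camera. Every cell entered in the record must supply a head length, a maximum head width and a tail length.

Such measurements come from edges made visible by dye, so they reflect both the cell and whatever staining has done to it. Diff-Quik, familiar from mammalian work, enlarges Russian sturgeon sperm heads even when they have been fixed. Plain eosin enlarges them too. Adjusting the clock merely exchanges distortion for poor visibility, and treating all slides alike leaves the bias in place.

Spermac reveals head and tail together, at sizes close to those seen by electron microscopy. The smear spends 5 minutes in the kit's fixative and 15 minutes air-drying at 37 °C. It then passes through solutions A, B and C for 1 minute each, with a wash in tap water after each bath. After air-drying, about 30 cells per male are photographed at 1000×. The acrosome is measured with the head, and the midpiece with the tail.

The procedure has not been widely tested, so examine a few slides first. Rounded heads point to swelling, and tails well short of 50 µm point to unstained ends. With another species or fixative, begin by comparing stained heads with unstained ones.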